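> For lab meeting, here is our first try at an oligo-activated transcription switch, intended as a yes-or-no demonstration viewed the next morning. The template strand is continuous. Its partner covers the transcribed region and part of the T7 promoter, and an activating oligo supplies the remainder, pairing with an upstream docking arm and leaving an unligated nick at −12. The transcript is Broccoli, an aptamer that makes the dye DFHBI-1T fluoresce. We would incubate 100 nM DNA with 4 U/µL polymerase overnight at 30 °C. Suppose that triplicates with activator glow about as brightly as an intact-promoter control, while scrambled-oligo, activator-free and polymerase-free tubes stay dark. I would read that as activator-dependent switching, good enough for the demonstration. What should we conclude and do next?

The design depends on T7 polymerase needing a double-stranded recognition region, roughly −17 to −5, while tolerating a nick within it. As I know these switches, they usually have the missing piece on the template strand. Yours has it on the partner strand, so the first question is whether the off state survives that change. The polymerase could conceivably use the exposed template bases well enough to start without activator, and a night with plenty of enzyme would give a weak leak time to accumulate. But your activator-free tubes get the same night and the same enzyme, and they stay dark. Any leak is too small to matter for this viewing.

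Could the activator produce light some other way? If the DNA alone lit up the dye, the polymerase-free tubes would glow. If extra oligo merely protected the enzyme or encouraged nonspecific transcription, the scrambled oligo should do likewise. T7 polymerase can also make stray products from free DNA ends, but those would have to contain correctly folded Broccoli and appear only with the matching oligo. Promoter completion is much the simpler explanation, and even that alternative would still be activator-dependent output.

The match to the intact promoter needs a little more thought. Brightness tracks transcription rate only while the reaction is running and dye remains available. By morning, both reactions may have exhausted their dye or nucleotides, so a slower nicked promoter could have caught up. That would undermine a claim of equal promoter strength, but you are asking only whether the tube is on or off the next morning. A plateau helps there, because it makes the bright state less sensitive to pipetting and timing. Nor does the demonstration depend on the switch being fast or reversible.

If the tubes come out as you describe, I would be confident in your reading. Conclude that the activator switches on Broccoli production in a sequence-dependent way under these conditions, and go ahead with the demonstration as designed, showing the triplicates beside the controls you already have.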